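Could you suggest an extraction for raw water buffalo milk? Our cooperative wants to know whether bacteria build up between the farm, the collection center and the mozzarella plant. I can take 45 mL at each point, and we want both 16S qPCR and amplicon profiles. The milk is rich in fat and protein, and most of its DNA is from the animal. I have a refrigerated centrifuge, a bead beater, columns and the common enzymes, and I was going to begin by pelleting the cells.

Put EDTA in the milk before you pellet anything. Otherwise casein comes down with the cells as a clot, and what remains of it probably hinders proteinase K during host depletion. A brief EDTA treatment of the pellet looks equivalent on paper, but in cow's milk you should expect it to leave only a third to a quarter of the signal.

1. Combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. Centrifuge at 13,000 × g for 20 minutes at 4 °C. Take off the fat and leave 1 mL of liquid. Confirm that the pellet is not clotted, resuspend it, spin for one minute at 16,000 × g, and retain it in 100 µL.
3. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Hold at 55 °C for 30 minutes, spin for five minutes at 5,000 × g, and discard the liquid.
4. Treat with 10 U DNase I in 100 µL magnesium-containing buffer at 37 °C for 20 minutes, then inactivate at 85 °C for 10 minutes.
5. Give the cells 30 minutes with lysozyme and mutanolysin and 30 with proteinase K, then bead-beat and column-purify. Skipping the beads often lowers yield, and skipping the enzymes underrepresents staphylococci and streptococci.
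6. Build libraries with about 20 first-step and 10 barcoding cycles. Pool replicate reactions if needed, since 30 or more first-step cycles skew the profiles.

Total DNA should fall roughly tenfold with depletion, so judge extracts by 16S qPCR against blanks.

The case for early EDTA rests on limited evidence from cows, and its effect on community composition is unknown. Try both orders on replicate aliquots of one buffalo milk, diluting the templates to check for inhibition. Then use one order at all three sites, or the preparation itself could look like bacterial buildup.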